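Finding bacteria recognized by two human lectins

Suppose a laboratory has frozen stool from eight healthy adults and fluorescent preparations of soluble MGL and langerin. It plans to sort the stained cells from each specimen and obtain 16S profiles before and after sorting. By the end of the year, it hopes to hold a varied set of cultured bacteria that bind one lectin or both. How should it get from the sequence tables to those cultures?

Before filtering anything, make a separate list of variants that recur in positive fractions across donors but are undetected in the inputs. Routine clean-up deletes these, yet strains matching them can bind specifically. An implausible habitat is no reason for exclusion. A strain of *Aquamicrobium defluvii*, whose genus is known from sewage sludge, binds both lectins, and a strain of the nasal commensal *Corynebacterium accolens* binds langerin.

Calculate enrichment only for variants measured in the input. The others lack a denominator and remain unscored candidates, with no presumption that most will bind.

Next, set priorities. From one stained specimen, collect equal numbers of positive and negative events, and sequence them alongside a no-sample blank carried through staining and sorting. Variants concentrated in the positive gate go first. Where the two gates hold similar levels, recurrence carries no information about binding. Detection in the blank indicates an outside source, regardless of whether the organism binds.

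For each chosen variant, obtain every matching species in pure culture. A single representative can mislead, since species sharing a variant may differ in binding. Stain at 25 µg/mL lectin and over a 0–50 µg/mL series, in buffer with 2 mM CaCl₂, and measure by flow cytometry. Binding counts as specific only when it passes two separate tests. Competing sugar must block it, using 100 mM GalNAc for MGL or 20 µg/mL mannan for langerin, and so must 10 mM EGTA.

The outcome applies to the tested strain under the growth conditions used. Surface glycans can vary, so a negative culture leaves open whether the sorted cells bound. Likewise, a positive culture with a matching 16S sequence establishes neither that the species passed through the sorter nor that it lives in a donor. Write up the detected variants and the tested strains as distinct results, and bank the confirmed binders.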